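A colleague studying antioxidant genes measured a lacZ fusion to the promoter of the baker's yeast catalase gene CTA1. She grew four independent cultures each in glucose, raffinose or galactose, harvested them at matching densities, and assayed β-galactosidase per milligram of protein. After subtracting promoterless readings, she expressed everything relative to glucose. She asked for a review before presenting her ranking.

Her analysis is appropriate. Catalase reporters need extra care when cells are challenged with peroxide or other oxidants, which can depress LacZ activity and distort the order of inducers. Such comparisons should rest on transcript levels. Her cultures differed only in their sugar, however, and received no oxidant, so that concern does not apply. Background-corrected specific activity is a reasonable measure of expression here, and glucose is a sensible baseline. She should present the ranking as calculated, showing the spread among the four cultures.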